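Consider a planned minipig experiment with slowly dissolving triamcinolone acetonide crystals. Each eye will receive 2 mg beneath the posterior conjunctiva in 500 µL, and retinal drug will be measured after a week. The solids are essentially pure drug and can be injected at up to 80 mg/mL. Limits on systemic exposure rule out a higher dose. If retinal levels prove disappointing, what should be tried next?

The plan disperses a limited, long-lived supply over a broad surface. Such dispersal helps only if the added uptake outweighs the added opportunity for loss.

In this eye, uptake is through sclera, while the overlying conjunctiva can remove drug in blood and lymph. Enlarging the bleb again might deepen the shortfall, and lead to the route being abandoned prematurely.

With sunitinib pamoate crystals in rats and rabbits, concentrating a fixed dose into a small injection can raise retinal levels severalfold, probably by limiting that removal. For a steroid in a larger eye, the benefit is only a suspicion, but it is readily tested.

Calculate the minimum volume: 2 mg at 80 mg/mL requires 25 µL. Compare this with 500 µL, changing only the saline, and confirm the dose leaving the needle. Inject at the same site, note reflux, and measure retinal drug on day 7 with an assay sensitive enough for the dilute group. If the effect carries over, the 25 µL injection should give the higher level.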